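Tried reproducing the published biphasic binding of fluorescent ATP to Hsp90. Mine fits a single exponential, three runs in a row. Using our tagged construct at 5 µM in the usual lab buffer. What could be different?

My best bet is that you are seeing binding, but the conformational step that follows is too slow or too poorly populated under your conditions. Three matching runs suggest a systematic difference. First compare your rate with the two published ones. If it matches the fast phase, record for 10 to 20 minutes on a logarithmic time base, with a nucleotide-only bleaching control, since Hsp90 closure can take minutes. If it matches the slow phase, compare your starting signal with that control, because a jump means binding finished in the dead time.

Buffer and temperature are the likeliest real differences, as salt, glycerol and temperature all shift Hsp90 conformation. Run your protein under the paper's exact conditions, making sure magnesium is in excess (typically 5 mM). If the second phase returns, change things back one at a time.

Next comes the construct. An N-terminal tag sits beside the segment that swaps between subunits on closure, so cleave it or borrow untagged protein. Check the species and isoform too, since human Hsp90 closes much less readily than yeast. An inhibitor-sensitive ATPase rate, measured with and without radicicol, will tell you whether yours cycles normally.

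Then check the nucleotide and mixing ratio. A different fluorophore or attachment site may not report the second step, and mixed mant isomers can give two phases where a single isomer gives one. Confirm whether the published concentrations are before or after mixing, and use the same reagent in at least fivefold excess. Vary it over a tenfold range, because phases within about threefold in rate can merge, and inspect the residuals after averaging five to ten shots.

If untagged protein under matched conditions still gives one phase, check that it is a clean dimer by gel filtration and ask the authors for raw traces and some protein. Their second phase could reflect a mixed population, and your single exponential may be right.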